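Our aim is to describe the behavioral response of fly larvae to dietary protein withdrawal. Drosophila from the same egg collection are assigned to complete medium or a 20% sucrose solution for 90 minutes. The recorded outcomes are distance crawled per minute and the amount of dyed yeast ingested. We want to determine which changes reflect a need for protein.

This sucrose exposure creates thirst along with protein deprivation, roughly doubling water intake. Greater yeast ingestion will therefore not be taken to explain movement. We will add a group given 15 minutes on plain water after sucrose, rinse all groups briefly and equally, and compare each outcome separately against fed and continuously sucrose-exposed larvae. Recovery without protein, which we expect for crawling, will be read as pointing to water balance. Persisting differences will be considered possibly nutritional. If this group cannot be run, the cause of faster crawling will be reported as unresolved.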